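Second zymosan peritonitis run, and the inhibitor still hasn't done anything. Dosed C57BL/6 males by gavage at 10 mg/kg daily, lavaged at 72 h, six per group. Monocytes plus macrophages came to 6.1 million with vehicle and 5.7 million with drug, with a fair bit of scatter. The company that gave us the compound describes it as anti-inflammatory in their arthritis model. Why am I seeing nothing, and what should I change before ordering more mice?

My best bet is that 72 hours is too late. At low zymosan doses, neutrophils peak at around 4 to 8 hours and monocytes at around a day, so your count reflects survival, proliferation and clearance as well as recruitment. An early effect could have disappeared by then. Sample at 4 and 18 to 24 hours instead, with the first dose an hour before zymosan.

There are three other likely explanations.

- Exposure may be inadequate, since a daily dose can be cleared within hours. Ask the company for mouse pharmacokinetics and the species, route and vehicle used for arthritis. If free drug levels fall below the cellular IC50, raise the dose or give it twice daily, as tolerated.
- The readout may hide an effect. Pooling monocytes and macrophages mixes recruited and resident cells, and with 30% scatter, six per group reliably detects only about a 50% reduction. Your 7% difference is inconclusive. Count Ly6C-high monocytes, Ly6G-positive neutrophils and Tim-4-positive residents separately, using beads and correcting for lavage recovery.
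- The target may not matter here. An arthritis drug can act on lymphocytes or cytokine responses without changing acute recruitment.

Before ordering mice, regate your existing files as far as the panel allows and get those company data. Then titrate the compound on zymosan-stimulated mouse macrophages, measuring viability and a target-dependent readout. If it fails to inhibit its target there, check the batch, solubility and potency against the mouse protein.

If it passes, compare vehicle, drug and a positive control such as dexamethasone at 1 to 3 mg/kg. Use about 0.1 to 0.5 mg of zymosan, vortexed before each injection because it settles quickly. Allow about sixteen per group to detect a 30% reduction at that scatter, and save plasma for drug levels and lavage fluid for IL-6 and CCL2.

If dexamethasone works and the compound does nothing despite adequate exposure, accept the negative and move to a model that depends on its target.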